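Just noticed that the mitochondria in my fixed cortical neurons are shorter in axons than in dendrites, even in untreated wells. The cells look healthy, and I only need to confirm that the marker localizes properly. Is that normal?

Yes, that's normal. In cortical neurons, axonal mitochondria are typically short and well separated, often around a micrometre long, whereas dendritic ones form tubules several micrometres or more in length and fill much more of the process. The difference is seen both in culture and in the brain, and reflects a different balance of fission and fusion in the two compartments. Seeing it in healthy, untreated cells is a good sign that your marker and fixation are working.

To confirm localization, look for a tubular network in the soma that spares the nucleus, elongated structures in dendrites and discrete puncta or short rods along axons, with little diffuse cytoplasmic signal. For a well established marker, that pattern is usually enough. If the construct is new or you need a figure, co-stain one coverslip for an endogenous mitochondrial protein such as TOM20 or HSP60 in a well separated channel, and check the overlap in a handful of cells. With a transfected marker, choose low to moderate expressers, and expect some mitochondria to show only the antibody signal because they belong to untransfected neighbours.

Take separate exposures for the soma and axons, since settings that reveal the small axonal mitochondria often saturate the cell body and make a properly targeted marker look diffuse. Save a representative image of each and carry on with your experiment.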